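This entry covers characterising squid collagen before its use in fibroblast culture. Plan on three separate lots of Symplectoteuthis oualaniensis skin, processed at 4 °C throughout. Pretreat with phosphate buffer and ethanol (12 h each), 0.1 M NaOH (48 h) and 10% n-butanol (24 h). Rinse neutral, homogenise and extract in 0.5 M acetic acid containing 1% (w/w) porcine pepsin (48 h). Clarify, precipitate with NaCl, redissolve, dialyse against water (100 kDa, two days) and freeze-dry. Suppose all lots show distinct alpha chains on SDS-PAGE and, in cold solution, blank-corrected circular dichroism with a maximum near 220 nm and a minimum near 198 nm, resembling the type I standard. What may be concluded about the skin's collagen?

My first thought is whether pepsin could have damaged the structure being measured. It removes the non-helical telopeptides, releasing cross-linked molecules, but barely attacks a folded triple helix at 4 °C. Damage extensive enough to change my reading would replace distinct alpha chains with fragments or erase the positive band near 220 nm. Neither happens, and refolded gelatin is unlikely to match the standard well.

What else do the treatments do? Phosphate removes soluble proteins, while cold ethanol and butanol dehydrate and defat with little effect on fibrillar helices. NaOH can deamidate side chains, altering charge and somewhat lowering stability, but cold 0.1 M is mild. Acetic acid swells the fibrils, and salt precipitation is reversible. Water dialysis may precipitate collagen without unfolding it, and any freeze-drying damage evidently leaves plenty of helix. Residual salt or acetate could obscure the far ultraviolet, but neither they nor leftover pepsin would create the positive band.

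I also wonder about selection. Pepsin digests unfolded collagen, dialysis removes the fragments, and clarification discards insoluble material. That could be a sizeable share, so I cannot say what proportion of the original collagen was intact, but it does not undermine the identification of what was recovered.

I would conclude that the skin reproducibly yields pepsin-soluble, type I-like collagen with its triple helix substantially preserved. That describes the extract in the cold. Since squid collagens commonly melt below 37 °C, I would measure thermal stability in the form used for culture before assuming the fibroblasts will encounter helices.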